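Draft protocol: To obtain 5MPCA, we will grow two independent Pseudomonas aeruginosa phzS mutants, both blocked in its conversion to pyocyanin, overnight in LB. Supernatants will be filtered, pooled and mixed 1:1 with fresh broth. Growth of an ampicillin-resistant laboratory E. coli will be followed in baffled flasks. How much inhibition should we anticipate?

Comments: Both sources depend on an intermediate piling up behind a block. It may instead be lost or never formed, and a second mutant shares that weakness. Such phzS supernatants can contain very little 5MPCA, for reasons still unknown. You may get no inhibition, or inhibition that you wrongly assign to it. The record in other labs is mixed, so test yours alongside an alternative.

1. Express phzA-G, phzM and phzS frameshifted at nucleotide 998 in E. coli K-12, on an ampicillin-selected plasmid of low to medium copy number.
2. Grow it and an empty-vector control overnight in LB with ampicillin at 30 °C.
3. Filter, and check all supernatants by LC-MS for m/z 239.0815.
4. Add dithiothreitol to 5 mM just before use to boost activity, including in controls.
5. Assay confirmed filtrate from full strength downward, with good aeration.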